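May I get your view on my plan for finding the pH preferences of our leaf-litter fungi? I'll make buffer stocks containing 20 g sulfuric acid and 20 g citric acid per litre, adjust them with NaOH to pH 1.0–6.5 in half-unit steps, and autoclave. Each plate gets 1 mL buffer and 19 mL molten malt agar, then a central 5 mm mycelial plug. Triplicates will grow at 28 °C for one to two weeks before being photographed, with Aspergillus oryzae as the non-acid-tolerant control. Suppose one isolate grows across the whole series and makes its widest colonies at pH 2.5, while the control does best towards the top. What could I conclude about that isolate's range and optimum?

It helps to follow the acid from bottle to colony. Your stock contains about 0.2 M sulfate and 0.1 M citrate, and its pH is set at that strength. Autoclaving changes little, but pouring dilutes it twentyfold, to about 10 mM sulfate and 5 mM citrate. Bisulfate and citric acid release more protons on dilution, which only partly compensates. Even in pure water, I would roughly expect the pH 1.0 stock to end up near 2 and the pH 2.5 stock near 3.

The malt agar then takes up protons through its phosphate, organic acid salts and amino acids, pulling every plate towards its own pH, usually around 5 to 5.5. As rough estimates, the plate labelled 1.0 could start at 2.3 to 3, the one labelled 2.5 at 3.3 to 4, and the top one near 6. Half a unit would be enough to misassign the optimum, and the likely error at the acid end is two or more of your steps.

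The fungus then has one to two weeks to consume citrate, secrete acids or release ammonia. A few millimoles per litre would shift such weakly buffered agar, and the direction can differ between species, so the control cannot correct for it.

You could conclude that the isolate spreads best on more acidified medium than A. oryzae does. You could not claim growth at pH 1.0 or an optimum of 2.5. The likeliest reading is an acid-tolerant fungus favouring a starting pH around 3.5 to 4, with its lower limit untested. I would adjust the complete medium with stronger buffering, using phosphate at the low end and adding acid after autoclaving to limit agar hydrolysis. Measure uninoculated plates with a surface electrode, check colony margins during growth, and plot against those values. Below about pH 2, use liquid cultures and dry biomass.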